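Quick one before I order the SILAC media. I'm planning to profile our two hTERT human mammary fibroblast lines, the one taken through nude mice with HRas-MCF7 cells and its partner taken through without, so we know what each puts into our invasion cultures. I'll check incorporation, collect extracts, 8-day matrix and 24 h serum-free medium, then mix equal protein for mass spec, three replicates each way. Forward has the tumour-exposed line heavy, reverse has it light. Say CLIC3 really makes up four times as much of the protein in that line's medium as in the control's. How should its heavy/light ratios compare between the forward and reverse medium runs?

They should be reciprocal: heavy/light of about 4 in the forward runs and about 0.25 in the reverse runs, or +2 and −2 on a log2 scale.

You're mixing equal amounts of protein, so the ratio reflects CLIC3's share of the protein in each medium. The tumour-exposed line contributes four parts to the control's one, and swapping the labels just moves those four parts from the heavy channel to the light. With near-complete incorporation, which you're checking, the measured values should be close to these. Invert the reverse ratios before combining replicates. Unlabelled contaminants, such as keratins or residual serum proteins, will look light in both directions instead of flipping.

Immortalization and mouse passage could make these lines differ from patients' fibroblasts, but that would matter only if you were estimating what happens in patients. You want to know what these particular lines put into your own cultures, so any effect of their history is part of what you're measuring. Go ahead and order the media.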